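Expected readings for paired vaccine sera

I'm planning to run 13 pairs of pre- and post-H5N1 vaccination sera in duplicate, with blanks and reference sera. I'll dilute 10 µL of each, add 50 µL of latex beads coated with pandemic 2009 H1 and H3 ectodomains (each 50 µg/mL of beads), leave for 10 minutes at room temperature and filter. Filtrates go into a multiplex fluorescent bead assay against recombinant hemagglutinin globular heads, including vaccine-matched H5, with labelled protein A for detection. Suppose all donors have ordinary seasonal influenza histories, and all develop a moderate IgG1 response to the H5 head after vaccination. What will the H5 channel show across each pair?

Let's start with what makes an H5 bead fluoresce. Labelled protein A binds the Fc of antibody retained on that bead, and it binds human IgG1 well. We are therefore reading antibody that survives the adsorption, passes the filter and recognises the H5 head.

Could the H1 and H3 beads remove the response we want? Taking the coating figures at face value, we add roughly 2.5 µg of each ectodomain to serum containing roughly 100 µg of total IgG. That is enough to remove a few micrograms of antibody, so it matters which antibodies bind. Most cross-reactivity between H1 and H5 lies in the conserved stalk, which our detection antigen lacks. The heads are very different antigenically. We may lose some antibodies against shared head epitopes, but to erase a moderate response, nearly all of it would have to target those few sites. That is unlikely, and nonspecific losses on the latex or filter should be modest and similar within each pair.

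Now imagine the vaccine had done nothing. Could seasonal antibodies give us a false rise? Ordinary H1 and H3 exposure leaves little antibody against the H5 head, and the adsorption reduces that further. Any remainder would appear in both samples, giving us a low, flat pair. Even boosted stalk antibodies that escaped the ten-minute adsorption would have essentially nothing to bind on a head-only bead.

So we expect the H5 channel to rise in all 13 pairs, from a low pre-vaccination reading near the negative reference serum to a clearly higher post-vaccination reading. The size of the rise will vary by donor, and it will reflect vaccine-induced IgG against the H5 head.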